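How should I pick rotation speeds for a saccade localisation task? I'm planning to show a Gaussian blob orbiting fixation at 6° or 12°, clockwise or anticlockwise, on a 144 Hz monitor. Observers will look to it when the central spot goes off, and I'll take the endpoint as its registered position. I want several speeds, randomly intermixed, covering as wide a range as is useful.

Best answer: Your task chains two abilities together, keeping track of something and aiming at it. The useful range of any such chain ends where the weaker link fails, and that needn't be the link whose limit everyone quotes.

The quoted figure here is about 2 revolutions per second, for attentional tracking. Aiming is much weaker. At that rate on a 12° orbit, saccades get only a little over halfway out, and their amplitudes are about twice as scattered. The explanation is unsettled, though saccade programming seems to be involved. Your upper speeds would therefore suggest a large inward mislocalisation that observers may never have seen.

Work backwards from the smallest acceptable gain g, the ratio of amplitude to radius. The shortfall seems to track linear speed, and a starting estimate of the ceiling in degrees per second is −100 ln[(g − 0.39)/0.56]. That gives about 9, 20 and 31°/s for gains of 0.90, 0.85 and 0.80. The decline is smooth, so the choice is a judgement.

Divide by 2πR to convert to revolutions. With 0.85, your top rates are about 0.53 rev/s at 6° and 0.26 rev/s at 12°. Pilot with a stationary blob and speeds of 10, 20 and 30°/s at both radii, without discarding endpoints for being far from the orbit. Move the ceiling to wherever your observers actually reach 0.85, and spread your experimental speeds beneath it.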